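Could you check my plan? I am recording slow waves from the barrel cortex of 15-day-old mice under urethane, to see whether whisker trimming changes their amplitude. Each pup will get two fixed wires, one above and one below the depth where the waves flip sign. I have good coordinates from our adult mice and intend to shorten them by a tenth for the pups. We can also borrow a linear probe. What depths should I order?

Shrinking adult coordinates is the customary shortcut, but it assumes that the flip follows brain size, when it actually follows the dominant synaptic currents. In rat hindlimb cortex under urethane, layer thickness is nearly adult by days 14–16, yet middle-layer currents are immature. Delta waves reverse gradually at 750–900 µm and are most negative in layer VI, whereas adult waves reverse near 400 µm and peak in layer V. If your mice behave similarly, both wires could end up above the reversal.

Those depths rest on limited rat evidence, so borrow the probe before ordering.

1. Record across the whole cortex in several 15-day-old mice, trimmed and untrimmed, against a neck wire.
2. Align to the pia and calculate mean squared voltage at 0.5–3 Hz for every contact.
3. Find the trough, which may be broad, and confirm opposite signs on either side.
4. Take the median depth and its spread, and choose wire depths well outside that range.

Afterwards, verify the layers from marked tracks, corrected for shrinkage.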